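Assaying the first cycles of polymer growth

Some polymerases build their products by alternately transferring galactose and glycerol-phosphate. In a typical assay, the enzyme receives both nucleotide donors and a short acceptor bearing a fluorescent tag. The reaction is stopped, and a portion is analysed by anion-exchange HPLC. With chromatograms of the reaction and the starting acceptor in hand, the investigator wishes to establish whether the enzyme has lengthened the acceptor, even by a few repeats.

Only one of the two residues being added carries a charge. Glycerol-phosphate increases retention, but neutral galactose decreases it, and on a short chain the two shifts can nearly cancel. A product five or more repeats longer may therefore emerge with the acceptor. Counting late peaks undervalues slow enzymes and those that release the chain after each transfer, and flattening the gradient may not help. Short extensions should be scored by polyacrylamide gel electrophoresis.

Begin by preparing short standards. Treat the acceptor alternately with two mutants, each retaining one working transferase domain, and filter out the enzyme between steps. Confirm that these products separate from the acceptor on a 25% gel, since resolution of single repeats is not assured.

Next, combine 25–50 nM enzyme with 50–250 µM acceptor and 5 mM of each donor, refining the conditions with a wild-type time course. The enzyme is kept dilute because it can also initiate chains without acceptor. Prepare wild-type, no-enzyme, no-acceptor and single-donor controls in parallel.

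Mix each quenched sample with one volume of 2 M sucrose and load it on a 25% gel that also carries unreacted acceptor. Record fluorescence if possible, then stain with Alcian blue and silver. Staining is the proven readout, although fluorescence should help to reveal very short chains and exclude untagged polymer. Activity appears as an acceptor-dependent ladder or smear distinct from both the acceptor and the single-transfer product. Assign positions from controls, because tag and charge each influence migration.

Chromatography remains useful for doubtful samples. Supplying only the next required donor demonstrates one transfer, though not polymerization. Overnight incubation with a hundredfold excess of both donors can yield polymer long enough to elute late.

This behaviour is known from one polymer family on CarboPac PA100. For other repeats or columns, inject standards to find the range of overlap.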